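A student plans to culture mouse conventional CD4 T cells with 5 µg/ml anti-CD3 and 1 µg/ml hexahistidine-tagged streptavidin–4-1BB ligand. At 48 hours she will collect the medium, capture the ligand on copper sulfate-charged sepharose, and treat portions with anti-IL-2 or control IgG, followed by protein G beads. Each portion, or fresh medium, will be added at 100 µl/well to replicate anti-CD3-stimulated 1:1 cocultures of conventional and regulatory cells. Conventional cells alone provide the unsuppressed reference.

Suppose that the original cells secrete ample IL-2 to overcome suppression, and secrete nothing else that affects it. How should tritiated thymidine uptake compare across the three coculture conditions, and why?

Thymidine uptake reports DNA synthesis by every cell in the well. Regulatory cells can divide when given IL-2 and anti-CD3, so they may add counts, but conventional cells released from suppression should dominate. Without a secreted rescuing factor, all three cocultures should stay low unless a reagent carries over.

Residual 4-1BB ligand is the main candidate, since it could induce fresh IL-2 in the coculture. However, hexahistidine tags on a multimeric protein bind immobilised copper avidly. As a rough illustration, 99% capture and twofold dilution would leave 5 ng/ml, which is unlikely to reproduce the original stimulation. Substantial carryover would also reveal itself as rescue persisting after IL-2 depletion. Conversely, copper could adsorb some IL-2, but an untagged cytokine competes poorly with abundant serum proteins, and most of an ample supply would have to disappear to hide the rescue.

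Uptake should therefore be high with control IgG-treated medium, approaching or possibly exceeding the conventional-cell reference, and similarly low with anti-IL-2-treated medium and fresh medium. Control IgG leaves IL-2 available to overcome suppression, whereas anti-IL-2 and protein G remove the only secreted factor that can do so.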